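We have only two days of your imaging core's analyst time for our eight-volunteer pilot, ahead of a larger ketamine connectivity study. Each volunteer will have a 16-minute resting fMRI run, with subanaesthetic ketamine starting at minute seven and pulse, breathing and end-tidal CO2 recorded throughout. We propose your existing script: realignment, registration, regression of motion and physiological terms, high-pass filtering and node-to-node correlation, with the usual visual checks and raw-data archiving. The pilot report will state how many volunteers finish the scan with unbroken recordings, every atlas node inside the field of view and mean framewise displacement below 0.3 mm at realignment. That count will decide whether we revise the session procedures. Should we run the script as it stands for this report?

The required result is a count of volunteers who finish the scan with unbroken recordings, full node coverage and mean framewise displacement below 0.3 mm. The script needs changing only if it could make that count wrong.

The most conspicuous risk is that ketamine starting at minute seven may produce a slow, sustained signal change, which high-pass filtering would largely remove. Physiological regression could also remove drug effects that track breathing or CO2, and a whole-run correlation would mix baseline with infusion. However, all three affect the connectivity estimates, which do not enter the count. Completion and recording continuity come from the session and raw traces, coverage comes from registration, and displacement comes from realignment, before regression or filtering.

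Motion could increase during infusion and be diluted by a quiet baseline. For example, seven minutes at 0.1 mm and nine at 0.4 mm average about 0.27 mm. That volunteer would pass, but correctly so under the stated criterion, which is a mean for the scan. Breathing can also add apparent motion, but the threshold is defined on displacement at realignment, so the uncorrected estimate is the quantity required.

Poor registration could misplace a node relative to the edge of the field of view. The usual visual checks address this, and eight datasets are few enough to inspect within two days using an existing script.

Finally, processing choices could matter if they irreversibly limited the larger study. Because the raw data are archived, a drug-specific connectivity analysis can be developed later with nothing lost. Developing it now would consume analyst time without changing any volunteer's classification.

The script should therefore be run as it stands, and the resulting count used to decide whether to revise the session procedures.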